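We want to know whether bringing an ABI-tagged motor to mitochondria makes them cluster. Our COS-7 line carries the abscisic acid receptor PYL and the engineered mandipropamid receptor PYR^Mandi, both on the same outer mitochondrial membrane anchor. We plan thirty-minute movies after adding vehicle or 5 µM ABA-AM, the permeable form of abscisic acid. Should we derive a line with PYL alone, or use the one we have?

**Best answer:** Your line contains a protein redesigned for a new ligand, and you're giving it plenty of the old one. Redesign often weakens a response without ending it. Indeed, 5 µM ABA-AM makes PYR^Mandi bind ABI weakly even with PYL present, probably through leftover affinity, although mandipropamid doesn't detectably activate PYL.

That misleads people when the receptors send ABI to different places, and they then drop to about 200 nM. Yours share an anchor. A motor caught by either arrives on the same membrane, and your question doesn't depend on which caught it.

So use the existing line at 5 µM. Confirm that the motor reaches mitochondria, and score clustering against vehicle as planned.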